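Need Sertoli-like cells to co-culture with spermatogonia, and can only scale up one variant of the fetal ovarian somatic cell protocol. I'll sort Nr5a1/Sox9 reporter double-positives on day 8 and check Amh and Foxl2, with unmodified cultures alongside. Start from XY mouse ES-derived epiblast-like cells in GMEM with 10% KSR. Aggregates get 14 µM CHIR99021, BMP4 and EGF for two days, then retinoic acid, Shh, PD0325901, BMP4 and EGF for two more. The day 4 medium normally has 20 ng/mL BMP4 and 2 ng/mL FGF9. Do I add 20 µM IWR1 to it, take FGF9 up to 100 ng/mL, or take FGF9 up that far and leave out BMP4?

The day 4 cells are still becoming gonadal progenitors, so whatever I add has to favor Sertoli fate without costing me the lineage itself. The XY genotype supplies Sry, but these conditions were tuned for ovarian differentiation, and a brief Sry pulse could easily lose to Wnt4 and Rspo1 signaling.

FGF9 is tempting because it sustains Sox9 in the embryonic testis. That job, however, comes after gonadal identity is established and Sry has switched Sox9 on. In younger mesoderm, high FGF9 also supports nephrogenic fates. The protocol spends two days blocking MEK with PD0325901 and then restores only 2 ng/mL FGF9, which suggests that low FGF signaling matters around this stage. A fiftyfold increase risks expanding the wrong cells before there is a Sox9 loop to reinforce.

Leaving out BMP4 might weaken the push toward Foxl2, but BMP4 also favors the lateral, Gata4-positive coelomic character from which Nr5a1 cells arise. Removing it while raising FGF9 could compound the diversion. I might get Sox9 expression, which kidney and cartilage precursors also show, with few double-positives to sort.

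IWR1 stabilizes Axin and lowers beta-catenin, directly relieving a major brake on Sox9. Could it undo the mesoderm induction? CHIR99021 finished that job two days earlier, so the timing largely removes that worry, and the drug will have been diluted through the medium changes. Wnt also supports early gonadal proliferation, and tankyrase inhibition at 20 µM could slow growth, so reduced yield is a real risk. Still, this option preserves the BMP4 and low FGF9 conditions that already produce gonadal cells, and endogenous Fgf9 should rise once Sox9 takes hold.

The planned readouts cover the remaining ambiguity. Requiring Nr5a1 excludes most nongonadal Sox9 cells, Amh and Foxl2 distinguish Sertoli from granulosa character, and the unmodified cultures show what the XY genotype achieves alone.

I would scale up the variant with 20 µM IWR1 added on day 4, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL.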